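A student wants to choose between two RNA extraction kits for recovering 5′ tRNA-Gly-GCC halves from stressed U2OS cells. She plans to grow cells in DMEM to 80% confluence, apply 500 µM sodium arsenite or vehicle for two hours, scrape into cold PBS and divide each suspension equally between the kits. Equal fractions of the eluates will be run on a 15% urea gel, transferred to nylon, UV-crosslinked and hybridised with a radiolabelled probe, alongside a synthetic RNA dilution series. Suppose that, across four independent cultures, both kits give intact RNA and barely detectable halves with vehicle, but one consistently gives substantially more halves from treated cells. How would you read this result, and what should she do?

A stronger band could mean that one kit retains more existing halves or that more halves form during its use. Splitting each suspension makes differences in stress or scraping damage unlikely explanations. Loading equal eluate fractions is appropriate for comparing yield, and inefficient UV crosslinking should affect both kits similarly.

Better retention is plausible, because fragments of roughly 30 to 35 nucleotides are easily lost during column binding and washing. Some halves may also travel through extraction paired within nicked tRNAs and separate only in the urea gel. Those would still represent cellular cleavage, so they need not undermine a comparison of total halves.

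Is there any sign of cleavage after lysis? That becomes a problem when a kit inactivates nucleases slowly, and we would then expect damaged RNA or extra halves in its vehicle lanes. Neither appears, and the denaturing buffers in standard kits make cutting only in treated lysates unlikely.

Arsenite could mislead her if she wanted to show that oxidation causes the halves, since it may act by other routes. Here both kits receive the same suspension, so the cause has no bearing on the comparison. Induction does vary among labs and needs confirming, which her vehicle comparison has done.

Substantially more signal from equal inputs across four independent cultures is best read as better recovery. She should choose the higher-yielding kit and keep to it throughout the project.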